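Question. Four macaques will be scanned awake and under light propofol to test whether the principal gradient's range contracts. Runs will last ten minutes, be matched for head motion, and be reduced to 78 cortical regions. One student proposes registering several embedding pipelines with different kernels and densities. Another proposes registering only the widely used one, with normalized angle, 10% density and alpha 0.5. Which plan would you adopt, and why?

Model answer. Awake animals tend to move more, but the motion matching addresses that objection.

The second plan rests on a single, severe simplification of the data. A simplification that preserves the dominant pattern need not preserve the differences between conditions, because these may lie in the detail removed.

With 78 regions, only about eight connections per row survive, and normalized angle compresses the similarities between rows. The resulting flatness probably explains why this pipeline can overlook anaesthetic contraction. The second student therefore risks concluding wrongly that light propofol spares the gradient.

I would adopt the first plan. Although the evidence comes from few animals, cosine similarity or densities of 50–90% can detect effects that the defaults miss. Alpha has little influence and can remain at 0.5.

The registration should name cosine at 10% density as primary, and normalized angle at 10%, 50% and 90% as secondary. It should require connected affinity graphs, with density raised throughout if that fails. States should be compared only within a pipeline, and all four standardized effects reported, whichever has the smallest p-value.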